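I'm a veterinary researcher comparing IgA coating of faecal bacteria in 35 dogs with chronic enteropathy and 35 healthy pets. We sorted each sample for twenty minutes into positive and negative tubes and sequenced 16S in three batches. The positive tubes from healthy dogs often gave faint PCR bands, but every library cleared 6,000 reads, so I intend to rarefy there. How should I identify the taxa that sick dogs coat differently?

Those faint bands fall in one fraction of one group. If they yielded fewer reads, your healthy dogs have systematically more uneven library pairs, and that can shift the IgA Index even with everything rarefied to 6,000. Rare taxa might drop out of their positive libraries, making sick dogs seem to coat more. Neither that mechanism nor its direction is firmly established, so check as follows.

**Measure the unevenness first.** Give each dog a value of rel_depth = log2(positive reads / negative reads), using full library sizes, and view it by health status and batch. You need sick and healthy animals across a shared range. Without that, resequence to similar depths or describe the result as confounded.

**Look at the sort records.** With a fixed sorting time, dogs with less coating supply fewer positive cells. Relate rel_depth to cells collected and percent IgA+, since adjusting could remove some true signal.

**Score the taxa.** After rarefying, use −(log pos − log neg) / (log pos + log neg), where each term is a relative abundance plus a pseudocount. Keep taxa detected in over a quarter of the samples in every batch.

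**Test depth, then carry it forward.** Apply PERMANOVA to Euclidean distances among the dogs' profiles, entering rel_depth and batch ahead of disease and permuting within batch for the disease test. For individual taxa, use index ~ disease + rel_depth + batch + age + sex and limit the false discovery rate. Back up discoveries with bootstrapping and matching directions across batches.

**Challenge what remains.** Graph each hit against rel_depth separately for sick and healthy dogs. Be sceptical if it fails in dogs matched for imbalance, after excluding zeros, or when rescored as log2(pos/neg) with a pseudocount of 0.5/6,000. Weak bands also raise the risk of contamination, so inspect environmental taxa that vary by batch.

Publish the disease effects both with and without the depth term, and flag those that depend on leaving it out.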